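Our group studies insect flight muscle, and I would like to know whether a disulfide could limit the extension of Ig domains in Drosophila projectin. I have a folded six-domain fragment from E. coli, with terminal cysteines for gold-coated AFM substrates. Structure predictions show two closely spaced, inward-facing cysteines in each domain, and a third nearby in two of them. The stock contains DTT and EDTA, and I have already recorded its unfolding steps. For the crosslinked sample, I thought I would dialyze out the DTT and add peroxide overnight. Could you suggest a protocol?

Remove the EDTA as well, and put copper in the reaction. Inward-facing cysteines can stay largely reduced through days of peroxide exposure, however close together they are, probably because the surrounding protein shields them. You could wrongly conclude that projectin cannot form these bonds.

First, exchange the stock thoroughly into buffer lacking both DTT and EDTA, since the latter would sequester the catalyst. Set some aside as a control.

Next, bring two aliquots to 1 mM CuCl₂ and 0.3% hydrogen peroxide. Leave one at 4 °C and the other on the bench overnight. You will adopt the warmer condition if the cold one converts too little.

In the morning, chill both on ice and treat them with 20 mM TCEP for 30–60 minutes. This reopens the end thiols for gold binding without breaking well-buried disulfides. Any accessible bond will be lost, so omit TCEP if your target proves to be exposed. Finish with size exclusion in 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA.

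Before pulling, predict the step for each possible pairing. Subtract about 0.4 nm per enclosed residue from the reduced contour length increment, and convert to extension at your force with the worm-like chain model.

For each sample, calculate the oxidized fraction as shortened unfolding steps over total unfolding steps. Your domains with three cysteines may rearrange their bond after opening, so leave those delayed extra steps out. Use enough force and time to unfold reduced domains too, since they may be stronger and missing them inflates the fraction.

The recipe comes from a handful of titin constructs, so it is only a starting point for projectin. Check for damage by intact mass and for aggregates in the column profile. Success will show that the bonds can form, although living muscle may pair the cysteines differently.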